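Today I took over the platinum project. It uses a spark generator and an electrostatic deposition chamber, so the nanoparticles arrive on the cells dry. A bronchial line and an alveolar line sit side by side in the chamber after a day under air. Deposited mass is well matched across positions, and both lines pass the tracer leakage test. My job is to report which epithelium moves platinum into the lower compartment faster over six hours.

First I must measure how deep the liquid on each line is at the moment of exposure. Dry particles still land in fluid that the cells have built up, and its depth can vary severalfold between lines. Triple the depth means a third of the concentration and a longer trip, which could look like sluggish transport despite matched deposition.

I'll set aside around ten inserts of each line, away from the leakage test because that adds liquid. I'll collect their fluid unrinsed and convert it to micrometres with 10 × volume (µL) / area (cm²). Films under about 10 µm will need confocal imaging or an upper bound. This chamber adds no droplets, so the starting µg/mL is simply 10 × ng/cm² divided by that depth.

I also want a 24-hour endpoint, with surface washes, cells and basal medium in separate tubes at every harvest. Platinum that lingers in the deeper fluid and crosses later would point to the fluid. Since depth is only a plausible cause, I'd vary it deliberately, repeat the leakage test, and check whether the delay follows.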